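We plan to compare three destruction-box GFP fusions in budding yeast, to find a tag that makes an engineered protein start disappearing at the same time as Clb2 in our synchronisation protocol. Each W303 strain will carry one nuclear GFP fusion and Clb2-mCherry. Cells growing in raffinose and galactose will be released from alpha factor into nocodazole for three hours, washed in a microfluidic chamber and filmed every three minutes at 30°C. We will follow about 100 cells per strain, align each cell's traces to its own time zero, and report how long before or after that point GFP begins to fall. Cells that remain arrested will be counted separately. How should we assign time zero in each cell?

You want to know whether GFP starts falling when Clb2 does, and both signals are in the same cell. The candidate reference points are the washout, a visible mitotic event and the Clb2 decline itself, so it helps to compare how much scatter each brings.

Medium exchange should take a minute or so, but rebuilding a spindle and satisfying the checkpoint after three hours in nocodazole can take tens of minutes and vary widely between cells. That would swamp differences of a few minutes between tags. Nuclear division is closer, but Clb2 is removed in stages, partly through Cdc20 around anaphase onset and then through Cdh1, so division is still only a proxy for something you can see directly.

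Could the mCherry trace mislead you? Its maturation takes tens of minutes, slower than GFP, but the long arrest should leave much of the accumulated protein fluorescent, and destruction removes that signal without waiting for maturation. Continued synthesis in galactose could offset early GFP loss, though a pool built over hours should be replenished at around a percent per minute, against perhaps ten percent lost per minute with an effective degron. Bleaching should produce a gradual slope rather than a sharp bend. Splitting of the nucleus could imitate a drop, but summing signal over mother and bud removes that problem.

Three-minute frames leave each onset uncertain by about a frame or two. With around 100 cells, the average offset should nevertheless be good to roughly a minute. Tagging may alter Clb2 a little, but the reference is identical across strains, and cells that stay arrested have no onset to assign, so counting them separately is right.

I would set time zero at the start of each cell's own sustained Clb2-mCherry decline. Find it as the first downward breakpoint in background-subtracted fluorescence summed over mother and bud, and apply the same rule to GFP. Use the first bend rather than the halfway point, which mixes onset with degradation speed. As a check, run the rule on the arrested cells to see that it rarely calls false onsets. I am confident this is the right alignment for your question.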